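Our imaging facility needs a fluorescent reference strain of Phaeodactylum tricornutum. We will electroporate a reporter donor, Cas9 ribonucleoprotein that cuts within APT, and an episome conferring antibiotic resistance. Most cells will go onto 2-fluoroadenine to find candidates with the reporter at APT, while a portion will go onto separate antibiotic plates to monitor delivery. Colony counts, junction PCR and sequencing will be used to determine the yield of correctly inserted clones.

Candidates will be collected, after two days of nonselective recovery, on half-salinity L1 agar with 10 µM 2-fluoroadenine plus 5 µg/ml adenine. The supplement appears unnecessary for cells lacking APT and is harmful to those retaining it. Even so, it brings substantially more disrupted clones through selection while keeping background controlled, giving us more chances to find an insertion.

The antibiotic plates will contain no 2-fluoroadenine and only 1 µg/ml adenine. This lower dose is a compromise, because many episome carriers will still have functional APT.

Colonies will be restreaked after two or more weeks. We will characterise both APT alleles and test the insertion junctions separately, as resistance shows only loss of function. Insertion yield will equal the colony total multiplied by the share with a verified insertion, divided by the number of cells plated.

The adenine advantage has had little independent testing. A preliminary transformation will therefore be halved between drug plates with and without it, and the halves compared by confirmed knockout yield. Controls lacking guide should grow on neither.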